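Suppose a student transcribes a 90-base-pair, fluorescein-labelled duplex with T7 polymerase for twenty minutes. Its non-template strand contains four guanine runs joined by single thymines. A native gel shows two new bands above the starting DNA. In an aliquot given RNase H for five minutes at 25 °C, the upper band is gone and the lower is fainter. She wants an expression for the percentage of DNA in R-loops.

Begin with what transcription makes. The displaced strand can fold into its own G-quadruplex (G4), giving the faster R-loop, or share a G4 with RNA, giving the slower one. Call their fractions of the lane F and S. Each duplex carries one dye, so direct excitation measures these fractions, whereas FRET depends on folding and stains also see RNA.

Mild digestion typically removes S but leaves a proportion r of F. The signal lost is therefore

(F + S) − rF.

Subtraction thus falls short by rF. Single-nucleotide loops tend to make both r and F large, so her template invites the worst error. The quantity she needs comes entirely from the undigested lane:

R-loop % = 100 × (F + S).

This requires that both bands really are R-loops, which she can test as follows.

1. Substitute 1 mM ITP plus 4 mM GMP for GTP. The hybrid weakens, so both should vanish.
2. Substitute 7-deaza-GTP plus GMP. Only S should vanish.
3. Cool DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. This G4-only marker should run just above duplex, and give mainly F when transcribed.
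4. Stop 20 µL of reaction with about 1 µM competitor promoter DNA, then add 2.5 U RNase H for 5 minutes at 25 °C. The faster band's remaining lane fraction divided by F gives r.
5. Quench without heat in about 10 mM EDTA and 0.08% SDS, which releases bound polymerase. Run everything beside untranscribed and undigested samples on 10% native polyacrylamide at 4 °C for roughly an hour.

She should report F, S, r and transcription time, withholding bands that survive ITP or match the marker. These assignments are indirect, so conflicting controls call for testing with labelled RNA. Findings on resistance differ among labs, and r is no universal correction. She should check it with digestion time courses at 25 and 37 °C beside the marker.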